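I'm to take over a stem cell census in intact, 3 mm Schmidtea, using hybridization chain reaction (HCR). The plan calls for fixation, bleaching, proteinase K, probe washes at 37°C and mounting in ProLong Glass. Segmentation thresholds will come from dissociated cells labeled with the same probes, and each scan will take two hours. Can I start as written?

Drift would be the first concern with long scans, but ProLong Glass prevents it. What bothers me is calibrating on accessible material and then measuring embedded material. A standard that faces no barrier can't reveal losses caused by one. Free peptide spiked into bacterial culture liquid assays well even when the real product is missed, probably because vesicles enclose it.

My loose cells will label well, while cells within tissue will probably be fainter, fall below threshold and go uncounted.

So I'll drop proteinase K, which improves penetration but scarcely brightness, and give DEEP-Clear S1 for 30 minutes at 37°C after bleaching. S1 improves both, with no benefit from added digestion. Room-temperature probe washes should roughly triple my signal, and irradiated worms will test specificity. I'll avoid signal-killing Scale S4, and check thresholds against hand counts in the deepest planes.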